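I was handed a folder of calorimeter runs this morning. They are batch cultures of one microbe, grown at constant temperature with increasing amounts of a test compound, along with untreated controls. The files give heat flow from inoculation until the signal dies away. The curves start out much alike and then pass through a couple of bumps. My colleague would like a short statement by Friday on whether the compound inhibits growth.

A quick verdict of "no effect" could clear a compound that strongly alters later metabolism. Those similar starts only cover the first phase. Even there, a raised maximal rate could be offsetting weaker nutrient affinity. I need both quantities, phase by phase, before I write anything.

I'll begin by integrating the signal and drawing heat flow P against accumulated heat H. That takes out the delays and should help me match bumps between doses. Peaks and shoulders will define back-to-back segments, which I won't sum. H keeps counting throughout. Changeovers and late stress tails stay out, because I'm relying on heat to track biomass.

My segment model is P = r0·H·(H0 − H)/(H0 − H + Hf), with saturated rate r0, projected exhaustion heat H0 and half-saturation constant Hf. I must ask about the inoculum, since a sizeable one needs its heat equivalent added to the leading H.

Given a segment's peak (Hm, Pm), I only have to search s from 0.5 to 1, using H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. I'll minimize residuals, then retry with adjacent peak positions.

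What would make me believe a fit? I want a residual standard deviation within about 1.5% of the peak, and the first segment's starting slope should agree with r0·H0/(H0 + Hf). I'll also nudge the range and peak height, remembering that later phases can shift by up to a fifth. If s approaches 0.5, I can't separate rate from affinity. If the peak precedes H0/2, I won't force it.

The answer comes from plotting y = x·r0,dose/r0,control against x = Hf,control/(Hf,control + Hf,dose), with one dose path per phase. Distance from (0.5, 0.5) tells me the strength. A vertical fall means reduced maximal rate, a slide toward the origin means reduced affinity, a level drift means compensation, and y above 0.5 means stimulation.

Friday's note will give x and y for every phase, and tie any IC50 to a phase and quantity. I'll add that affinity here is only descriptive and the approach lightly tested, so a repeat run should confirm it.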